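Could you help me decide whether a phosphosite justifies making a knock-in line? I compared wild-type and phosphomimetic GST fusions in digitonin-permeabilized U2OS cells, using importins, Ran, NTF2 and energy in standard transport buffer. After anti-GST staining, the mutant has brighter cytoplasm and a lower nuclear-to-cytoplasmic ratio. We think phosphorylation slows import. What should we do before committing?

First rerun both proteins with 0.01% Triton X-100 in the transport buffer. Your mutant may simply adhere more to cytoplasmic remnants, lowering its ratio despite washing. This little detergent can reduce adhesion while preserving import, so don't swap it for 0.1% BSA out of caution. Even 1% BSA may block slightly less well.

Experience is limited, so run unblocked and 1% BSA samples alongside. Verify that PARP antibody, applied without further permeabilization, stays outside the incubated nuclei but enters after 0.25% Triton. Proceed if the defect persists with clean cytoplasm and intact nuclei.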